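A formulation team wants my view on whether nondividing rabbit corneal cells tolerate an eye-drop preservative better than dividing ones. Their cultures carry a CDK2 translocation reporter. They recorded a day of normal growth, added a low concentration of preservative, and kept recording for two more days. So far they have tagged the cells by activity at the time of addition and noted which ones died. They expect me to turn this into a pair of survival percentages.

Before calculating anything, I need to see whether the dividing cells kept dividing. A mild, prolonged stress can push many into quiescence. If that shelters them, their survival gets credited to the dividing group, and the two percentages drift together even when protection is strong.

I'll extend the reporter measurements to the final frame and through all offspring, setting cutoffs from untreated cultures. Each founding cell goes into one of three bins: quiet at addition, became quiet afterward, or remained active. A fall in signal just before death won't count as becoming quiet. The team will get the size and survival curve of each bin alongside their two percentages.

Quick deaths pile up in the active bin, so I'll also restart the comparison after most transitions, using only living cells and their state at that point. To probe cause, I'll propose a p21 knockout, confirmed to lack quiescence, against parental cells with and without preservative, remembering that p21 has other jobs.

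I don't know how often rabbit corneal cells switch. If the traces show it is rare, the original pair of numbers will serve.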